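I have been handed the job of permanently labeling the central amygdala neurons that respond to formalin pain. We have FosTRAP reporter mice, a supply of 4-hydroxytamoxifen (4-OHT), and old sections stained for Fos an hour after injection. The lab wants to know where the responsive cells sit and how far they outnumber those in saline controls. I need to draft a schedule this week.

My first instinct is to give 4-OHT at one hour, to match peak Fos. But restraint and the needle also excite this region. The CreER they induce lingers, and 4-OHT works for hours, so I could permanently tag cells that only noticed the injection. Saline controls would expose that problem without telling me which cells to discard.

What I need is contrast over saline. Saline still raises labeling at a two-hour delay but is near baseline by five, while formalin activity persists. I will therefore pencil in formalin at 9:00 and 4-OHT at 14:00, using 50 mg/kg intraperitoneally in an aqueous vehicle. The mice must be habituated and awake, since anesthesia activates this region too.

The evidence for five hours is preliminary, and contamination at one hour is an inference. I will first try both treatments at two and five hours, alongside mice given only 4-OHT. I will keep the delay where saline approaches baseline and formalin stays high, even if it yields fewer cells. I should also warn everyone that late dosing may miss purely acute responders.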